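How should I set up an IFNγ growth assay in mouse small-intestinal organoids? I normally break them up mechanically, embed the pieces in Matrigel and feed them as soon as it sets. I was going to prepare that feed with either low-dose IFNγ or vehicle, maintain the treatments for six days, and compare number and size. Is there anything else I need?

Final counts depend on how many fragments survive passaging, and freshly broken fragments are unusually vulnerable to IFNγ. Even 0.25 ng/mL reduces establishment when given immediately, but not after 90 minutes of recovery. Vehicle wells cannot correct this, because the loss requires injury and cytokine together.

Make the first feed cytokine-free. Wait at least 90 minutes, or conveniently 24 hours, equally for all wells. Count, then dose. Withdraw IFNγ after about four days, since five can deplete stem cells, and measure number and area on day 6.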